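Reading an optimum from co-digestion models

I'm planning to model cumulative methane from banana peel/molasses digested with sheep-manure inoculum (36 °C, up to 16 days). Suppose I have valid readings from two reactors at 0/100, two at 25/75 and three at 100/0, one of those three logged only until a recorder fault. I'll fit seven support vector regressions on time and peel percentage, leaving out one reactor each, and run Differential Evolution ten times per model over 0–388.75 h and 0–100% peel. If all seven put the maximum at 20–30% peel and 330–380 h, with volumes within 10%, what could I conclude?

The obvious reading is that the models consistently favour about a quarter peel, digested for roughly 14–16 days.

The interrupted record could undermine that if its missing late readings bent the fitted surface enough to move the maximum. But one of your seven models omits that reactor entirely, and it gives the same optimum region and a volume within 10% of the others. The readings before the fault are also valid, and two complete reactors cover the same mixture. The short record is not driving the result, so you can keep it.

You can conclude that the predicted maximum, at 20–30% peel and 330–380 h, is robust to removing any single reactor. In practical terms, 25/75 is the best supported of your three tested mixtures, with cumulative methane highest near the end of the run. Report those ranges and the volume spread as agreement among models, with predictions between the tested mixtures being interpolations. That conclusion holds with or without the interrupted reactor.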